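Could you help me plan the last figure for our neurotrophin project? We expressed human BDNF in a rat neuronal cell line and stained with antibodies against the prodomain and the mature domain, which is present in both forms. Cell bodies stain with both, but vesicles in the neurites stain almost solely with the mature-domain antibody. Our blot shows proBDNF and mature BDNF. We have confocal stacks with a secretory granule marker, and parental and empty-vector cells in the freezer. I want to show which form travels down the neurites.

Start by finding cells that contain proBDNF but no detectable mature BDNF, and see whether their vesicles give the same staining pattern. Thaw the parental and empty-vector lines and run a reducing blot. A usable control must have a clear precursor band, since cells with no BDNF cannot test this. If neither qualifies, try a cleavage-resistant construct, bearing in mind that the mutation could alter folding or sorting. Do not assume that a convertase inhibitor abolishes processing.

This matters because a prodomain can be present yet inaccessible in a fixed vesicle, through its conformation or a bound partner. Blotting denatures the protein and removes that obstacle. You could therefore have mature BDNF in the lysate while the neurite vesicles carry mainly precursor.

Once you have the control, proceed as follows.

1. Grow at least three independent cultures of each line. Use the same fixation, antibody dilutions and microscope settings throughout.
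2. Sum each stack and outline the cytoplasm, including neurites and excluding the nucleus. Score how punctate each stain is as 100 × standard deviation / mean pixel intensity.
3. In the original three-dimensional stacks, calculate Pearson's correlation of each stain with your granule marker.
4. For both measures, subtract the prodomain value from the mature-domain value, and compare culture means between lines. A gap that remains in the control cannot identify mature BDNF. One that appears only with processing supports that reading.
5. Verify a supported assignment with a blot of isolated vesicles or a validated cleaved-end antibody.

The evidence for this kind of masking is indirect and narrow, so check the alternatives in your system. Stain knockout cells, test both antibodies against rat and human protein, and remember that blots have a detection limit.

Should the control be unavailable or reproduce the pattern, your legend should say that the vesicles contain BDNF with no accessible prodomain epitope, representing mature protein, masked precursor, or a mixture.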